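**Protein loss can exceed sequenced prime editing**

When you judge prime editing by how much a reporter protein falls, some of that fall can occur without the intended edit. In HEK293T cells transiently transfected with an mRuby-EGFP plasmid, Cas9 H840A nickase lacking reverse transcriptase, paired with a reporter-targeting pegRNA, gives modestly less EGFP than the editor PEmax with a non-targeting sgRNA. Installing a stop codon with PEmax lowers EGFP further, and the total loss can look larger than the sequenced editing. Comparing only against a non-targeting guide would credit the whole drop to editing. Flat RT-qPCR does not exclude the background, since reporter mRNA stays similar in all three conditions.

The background may come from targeting itself, through an unknown mechanism. However, the nickase and non-targeting conditions also differ in protein and guide format, so the plasmid swap could cause it. The background is one possible reason for the gap between protein loss and sequenced editing. Another is that sequencing counts plasmids that were never expressed or edited, understating editing among active copies.

Give each pegRNA its own control with nickase lacking reverse transcriptase. Run four groups: editor and nickase, each with your pegRNA and with a non-targeting pegRNA in the same GFP-free backbone. Per well of a 24-well plate, start with 900 ng editor plasmid, 300 ng pegRNA plasmid and 30 ng reporter, keeping DNA amounts equal in the nickase wells. Harvest at 48 hours. If the nickase gives less protein with the targeting guide than with the non-targeting one, targeting background is real in your system. If both nickase groups fall equally below the non-targeted editor, the plasmid swap is responsible. If neither falls, there is no detectable background.

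Take efficiency from amplicon sequencing, as reads with the intended edit and no indels divided by all mapped reads, using more than 50,000 reads per amplicon. Don't assume that subtracting the nickase background will make protein and sequencing agree.

Check first before expecting this background at integrated reporters or endogenous genes, in other cell types, at other doses or with a second nicking guide.

A non-targeting guide remains the right control if you only want to know how much the whole treatment lowers protein. An immunoblot still confirms knockout in sequence-verified homozygous clones, and efficiency measured at a genomic locus by sequencing alone needs no nickase control.

If you want to attribute protein loss to editing, run the nickase controls and sequence the target. Otherwise, report the result as protein reduction and do not call it editing efficiency.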